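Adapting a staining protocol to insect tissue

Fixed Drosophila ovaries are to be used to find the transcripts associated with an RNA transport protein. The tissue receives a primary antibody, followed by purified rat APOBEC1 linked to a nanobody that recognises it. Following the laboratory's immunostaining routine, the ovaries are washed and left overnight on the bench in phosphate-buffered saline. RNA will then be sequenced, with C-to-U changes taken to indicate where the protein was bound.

The overnight saline step combines two inhibitors of this enzyme: salt and cool temperature. Either 75 mM NaCl or 25 °C can leave editing undetectable by Sanger sequencing. Reserve saline for binding and washing on ice, where it reversibly prevents stray edits. Then rinse twice in cold 20 mM Tris pH 7.5, 20 mM NaCl, 5 mM DTT and RNase inhibitor, and incubate therein overnight at 37 °C. Even free RNA reaches only about 25% editing. Because findings vary among laboratories, first try a salt series on a test transcript.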